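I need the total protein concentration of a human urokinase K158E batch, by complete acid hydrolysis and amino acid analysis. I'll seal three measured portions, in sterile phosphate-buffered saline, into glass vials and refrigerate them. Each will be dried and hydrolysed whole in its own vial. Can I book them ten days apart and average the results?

Most people would worry about protein sticking to the glass, but hydrolysis in the same vial includes that material too.

The staggered waits are more interesting, because samples can change in the cold, as cattle neutrophils do when they start dying in chilled blood. Your mutant may well be cut after residue 158, apparently by urokinase itself. In an activity assay, that would make the older portions look like more active precursor.

However, the cut matters only if the measurement responds to it. All the fragments remain in the vial, and you are about to reduce them to amino acids anyway. Book the three dates, keep the buffer as it is, and average the results as technical replicates.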